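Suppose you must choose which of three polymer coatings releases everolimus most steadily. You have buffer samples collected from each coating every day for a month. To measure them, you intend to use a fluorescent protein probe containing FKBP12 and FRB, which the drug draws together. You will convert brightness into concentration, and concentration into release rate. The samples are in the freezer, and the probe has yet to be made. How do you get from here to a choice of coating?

Your choice will be only as good as the probe's response, so begin there. Attach one dye at the N-terminus, then a flexible spacer of about eight residues, FRB, about fifteen flexible residues, and FKBP12. Why that order? Tryptophan must touch the dye to quench it, and FRB has four while FKBP12 has one. Try ATTO520 first.

Some of you will want another dye in the linker, since that helps certain antibody sensors. But those dyes may quench each other whether or not drug is bound. You can end up with a darker probe that responds less, and with release curves too noisy to distinguish.

So check what binding releases. Read the probe without drug (F0), saturated (Fsat), and equally concentrated in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Calculate (Fsat − F0)/(Fden − F0). If that is small despite a high Fden/F0, improve release instead of adding quenchers.

This advice comes from rapamycin, so verify it with everolimus standards and a solvent control. Fit a four-parameter logistic curve, dilute samples into its steep region, and then calculate your rates.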